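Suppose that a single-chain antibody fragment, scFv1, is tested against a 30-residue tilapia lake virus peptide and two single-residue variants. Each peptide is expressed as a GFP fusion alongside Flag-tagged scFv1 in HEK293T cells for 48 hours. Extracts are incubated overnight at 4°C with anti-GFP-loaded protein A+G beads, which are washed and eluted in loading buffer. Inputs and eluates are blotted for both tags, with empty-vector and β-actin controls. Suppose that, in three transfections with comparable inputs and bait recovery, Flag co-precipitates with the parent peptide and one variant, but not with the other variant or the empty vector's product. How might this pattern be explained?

If I were misled here despite good inputs and bait recovery, where would it have happened? Those controls show that each fusion is present and captured, but not that its peptide is accessible. GFP is about eight times the peptide's size, so could it hide the epitope or supply a binding surface? The empty vector's product brings down no Flag, and the parent binds with the same tag attached. To create this pattern, one substitution would have to make the peptide pack against GFP tightly enough to exclude the antibody. That seems unlikely for a short, flexible extension, especially with the other variant still binding.

I also can't see what was lost during washing. A weakened complex could form overnight and then dissociate, so a missing band needn't mean zero affinity, and two positive bands needn't mean equal affinity. Still, selective loss under identical washes would itself reflect a binding difference.

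I would therefore read this as sequence-specific recognition by scFv1. The substitution that removes co-precipitation changes a residue important for binding, either as a direct contact or by shaping the epitope, while the other substitution is tolerated under these conditions.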